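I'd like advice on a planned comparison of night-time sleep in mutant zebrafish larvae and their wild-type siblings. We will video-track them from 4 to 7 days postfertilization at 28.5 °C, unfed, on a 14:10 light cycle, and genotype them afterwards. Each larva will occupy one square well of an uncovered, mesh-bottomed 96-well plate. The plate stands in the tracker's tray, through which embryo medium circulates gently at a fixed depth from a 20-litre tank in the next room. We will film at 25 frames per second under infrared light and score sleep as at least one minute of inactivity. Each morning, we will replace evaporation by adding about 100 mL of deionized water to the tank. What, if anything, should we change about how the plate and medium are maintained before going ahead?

The main worry with an uncovered plate over several days is evaporation, which can lower the water level, concentrate salts and affect edge wells most. Here, though, the mesh connects every well to circulating medium at a fixed depth, so individual wells cannot dry down or concentrate independently. The daily loss is 100 mL out of 20,000 mL, or 0.5%, which is negligible. Deionized water is the right replacement because the salts stay behind.

Could the top-up itself disturb sleep? It happens in the morning, in another room, and is mixed into the whole tank, so the larvae should experience no appreciable vibration, temperature step or osmotic pulse. Adding a lid would offer little and could introduce condensation that interferes with tracking.

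Waste and oxygen are also unlikely to matter with at most 96 unfed larvae in 20 litres of moving medium. Larvae can sense flow, and shared water could carry chemical cues between wells, but the flow is gentle and continuous and any cues are heavily diluted. Because you genotype afterwards, mutants and siblings should be intermingled across the plate and receive the same exposure. Evaporative cooling would likewise be shared, and the circulation buffers it at your stated 28.5 °C.

Finally, yolk reserves are running low by day 7, which can affect activity. However, larvae normally tolerate this period unfed, and you are comparing siblings of the same age under the same conditions. Feeding would add debris and variable intake.

I would change nothing about how the plate and medium are maintained. I expect stable conditions throughout the recording, and I am confident that this arrangement will give a fair comparison of night-time sleep.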